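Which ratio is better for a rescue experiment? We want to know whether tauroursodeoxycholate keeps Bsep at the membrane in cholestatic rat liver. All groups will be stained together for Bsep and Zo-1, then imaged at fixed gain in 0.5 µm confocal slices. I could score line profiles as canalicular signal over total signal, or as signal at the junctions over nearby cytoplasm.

Staining variation is the usual objection, but you have one batch and one gain setting, so it needn't decide this. More relevant is that your first option counts the interior of a tube as though it were all wall. A narrow cut through a tube with projections contains an unpredictable amount of wall, so readings scatter even when nothing has changed.

Your slice may pass through microvilli or bare lumen, and a rescued canaliculus caught at the lumen could score as depleted. That probably accounts for the weak performance of canalicular-over-total fractions, and you might dismiss a partial rescue.

Take the junction ratio, excluding the center. Pick profiles by Zo-1 alone, with two distinct peaks matching in height to within 15%. Sum Bsep in a 0.5 µm window on each peak, then divide by the sum from the next 0.5 µm outward and a deeper 1 µm window on each side. Confirm that untreated cholestasis lowers this ratio, then test, with rats as replicates, whether your bile acid brings it back toward control.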